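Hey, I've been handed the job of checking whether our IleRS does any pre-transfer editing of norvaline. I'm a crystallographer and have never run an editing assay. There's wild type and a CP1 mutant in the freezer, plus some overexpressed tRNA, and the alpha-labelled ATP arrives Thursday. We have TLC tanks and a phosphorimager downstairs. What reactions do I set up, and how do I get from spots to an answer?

Measure AMP formation, since editing consumes extra ATP.

- Test both enzymes with and without 10 µM tRNA, using norvaline (50 mM), isoleucine (2 mM) or no amino acid.
- Start with 0.1 µM enzyme (1 µM without tRNA), 0.5 mM ATP plus tracer, 10 mM magnesium chloride and pyrophosphatase at pH 7.5, 37 °C.
- Quench aliquots in formic acid over 1 to 20 minutes. Run water-prewashed PEI-cellulose in 0.1 M ammonium acetate, 5% acetic acid, with standards.
- Multiply AMP's fraction of each lane by starting ATP, fit slopes and subtract the no-amino-acid rate.

Repeated turnover above the isoleucine control without tRNA indicates pre-transfer editing. With tRNA, look for mutant AMP exceeding norvalyl-tRNA, measured separately using labelled tRNA. Take both rates from the mutant: the usual CP1 aspartate-to-alanine change can also slow charging, so making less AMP than wild type needn't reflect lost editing alone. Confirm the mutant cannot deacylate, since that also generates extra AMP.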